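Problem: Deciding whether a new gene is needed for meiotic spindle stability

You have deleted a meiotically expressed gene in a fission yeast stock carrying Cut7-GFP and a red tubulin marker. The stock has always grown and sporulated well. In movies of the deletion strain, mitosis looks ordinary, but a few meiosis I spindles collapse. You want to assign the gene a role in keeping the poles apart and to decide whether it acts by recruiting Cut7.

A tagged motor that supports growth, mitosis and sporulation can still behave as a partial loss-of-function allele in meiosis I. Cut7-GFP alone can collapse a minority of these spindles, on the order of one in ten. Your phenotype could therefore come from the tag, the deletion or their combination. Good sporulation cannot distinguish these, since abnormal spindles frequently finish dividing.

Remedy:

1. Assemble four strains, with and without the deletion and with and without the Cut7 tag. Keep the tubulin marker constant. The pair with untagged Cut7 matters most, because it tests the gene's role directly.
2. Define the signs of Cut7 loss, including monopolar and collapsed spindles, and score them from the images.
3. Record each strain in meiosis I, in mitosis on rich medium and in mitosis on mating medium. Use unmated, dividing cells on the mating pad for the last condition, which exposes effects of the medium.
4. Acquire stacks at one-minute intervals for three to four hours, keeping every spindle in view until it disassembles.
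5. Compare duration, length, velocity and defect frequency within assembly, metaphase plateau and anaphase elongation. Blame the tag only for defects above the matched untagged frequency. Twenty cells expose large shifts, but zero events in n cells allows a true rate of about 3/n, or 15% for twenty. Occasional collapse needs a larger sample.
6. Test recruitment only in a phase where tagged spindles match their untagged counterparts. From sum projections, integrate the background-subtracted GFP line scan and divide by the corresponding tubulin signal. If no phase matches, try another tag.

Claim that the gene is required for stability only if the deletion also increases collapse with untagged Cut7. State that fusion intensities may differ from native levels. This advice rests on few constructs, so establish your own stock's baseline.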